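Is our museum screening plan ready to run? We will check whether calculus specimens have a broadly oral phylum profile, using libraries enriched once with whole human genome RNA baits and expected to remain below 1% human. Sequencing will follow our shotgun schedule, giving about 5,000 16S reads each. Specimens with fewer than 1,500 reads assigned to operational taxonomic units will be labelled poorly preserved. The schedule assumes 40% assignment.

Human reads won't crowd out the bacteria, since they will make up less than one read in a hundred.

My concern is a pass mark calibrated on one procedure and applied after another. If the procedure itself lowers the score, the specimen gets the blame. Here the schedule promises 2,000 assigned reads, but I should expect nearer 1,000, so sound specimens could be labelled as decayed.

That is because capture can cut the assigned share of calculus 16S reads by about half, for reasons still unknown, while the 16S proportion stays level. Phylum proportions among the remaining reads stay similar, so the screen is workable, but it isn't ready. I'll budget for 10,000 16S reads each, and first run several libraries before and after capture to measure our own ratio of assignment rates. I'll check duplication before buying the extra depth, then compare profiles at equal assigned counts.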